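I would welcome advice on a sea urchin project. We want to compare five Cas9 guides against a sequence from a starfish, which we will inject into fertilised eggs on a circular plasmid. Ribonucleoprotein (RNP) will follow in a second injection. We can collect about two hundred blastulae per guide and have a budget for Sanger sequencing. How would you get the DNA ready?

Start by asking whether everything your primers recognise has had the same chance to change. When an assay lumps together sources that behave differently, a large shift in one can barely move the result. Plant biologists meet this after adding extra thiamin genes to Arabidopsis. Total transcript may look normal, probably because native expression falls, and productive lines seem silenced until the added copies are measured alone.

Your two sources would be plasmid inside and outside nuclei. Indels arise mainly inside, so the outside copies would make efficient guides seem feeble. Selective primers help with the plants, but your two pools start with identical sequences and must be separated by location.

In zebrafish, cytoplasmic plasmid apparently goes largely unedited and can hide indels in whole-embryo DNA. Treat that as a possibility to test in urchins. Homogenise on ice, save the supernatant from the first spin, and take the nuclei twice through 1 M sucrose before extraction, checking their recovery under a microscope. A trusted guide should edit its plasmid target more in that pellet than in the supernatant. For dosing, borrow the zebrafish starting point of twice the RNP needed for a genomic target.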